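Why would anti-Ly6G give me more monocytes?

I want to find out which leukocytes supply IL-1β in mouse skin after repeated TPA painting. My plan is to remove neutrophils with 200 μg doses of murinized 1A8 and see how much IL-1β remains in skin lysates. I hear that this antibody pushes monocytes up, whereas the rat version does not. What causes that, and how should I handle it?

Nobody has pinned down the cause. The effect itself is clear: in TPA-treated mice, murinized 1A8 at your dose removes practically all neutrophils and increases blood monocyte numbers. Rat 1A8 leaves more neutrophils and gives no detectable increase. The mouse IgG2a Fc might be responsible. So might the depth of depletion, in which case other equally thorough methods could do the same.

Monocytes can make IL-1β, so extra ones could conceal the loss of a neutrophil source. Their share of skin leukocytes does go up, but whether their number there grows is unsettled. Taking away an abundant population can enlarge every other share.

Here is what I would do.

1. Include TPA-treated mice given the matching mouse isotype.
2. Identify neutrophils without Ly6G, since your injected antibody occupies it. Among live CD45-positive, CD11b-positive cells, use intermediate Ly6C and high side scatter, excluding eosinophils. Include a monocyte gate.
3. Measure both populations per microliter of blood a day after each dose.
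4. Add counting beads to the endpoint skin digest. Total cells equal cell events divided by bead events, multiplied by beads added.
5. Keep the regimen if neutrophils are absent and monocyte numbers match controls with reasonably narrow uncertainty, whatever the percentages do.
6. If numbers climb in blood or skin, repeat using 200 μg of rat 1A8 intraperitoneally with each of four TPA applications across two weeks, alongside a rat isotype group.
7. Verify steady monocytes and substantial skin depletion at the end, because mice can develop neutralizing antibodies to rat IgG.

Read the two IL-1β results together, since surviving neutrophils make a negative rat result weak by itself. Agreement makes surplus monocytes an unlikely explanation. If the results conflict, or the rat regimen fails either check, hold the conclusion and try genetically neutropenic mice with the same counts. For your first cohort, set aside skin for bead counts before you lyse the rest.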